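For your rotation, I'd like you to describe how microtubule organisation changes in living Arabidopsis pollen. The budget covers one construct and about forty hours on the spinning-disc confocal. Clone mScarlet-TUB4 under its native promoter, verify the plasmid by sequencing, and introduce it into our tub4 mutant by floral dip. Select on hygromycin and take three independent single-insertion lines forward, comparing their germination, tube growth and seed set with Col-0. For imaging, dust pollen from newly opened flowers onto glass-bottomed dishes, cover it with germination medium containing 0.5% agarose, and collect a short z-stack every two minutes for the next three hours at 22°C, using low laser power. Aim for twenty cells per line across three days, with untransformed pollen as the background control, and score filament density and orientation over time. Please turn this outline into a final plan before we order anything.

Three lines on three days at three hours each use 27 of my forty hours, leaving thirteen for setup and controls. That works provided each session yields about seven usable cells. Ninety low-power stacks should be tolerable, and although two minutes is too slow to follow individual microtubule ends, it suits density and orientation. With only one construct, though, would any of my controls tell me that it shows filaments at every stage I want to film? A plant could grow and set seed normally while its reporter stayed soluble. Reasoning only raises that possibility, and what actually happens has been tested in Arabidopsis pollen, though only in a small set of experiments. Tagged TUB4 tends to label tubes but remain diffuse in grains, whereas the MAP4 microtubule-binding domain can label both. Results are mixed between labs, so I need to check this in our material.

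I will order LAT52::mCherry-MBD instead, transform Col-0 and choose three moderately fluorescent single-insertion lines. Before booking long sessions, I will look at hydrated T1 grains and tubes separately and require clear filaments in each. Because binding domains can bundle microtubules, I will also compare both stages with anti-tubulin staining of wild-type pollen. The growth comparisons and imaging schedule then follow the outline, with recording starting as the medium is added.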